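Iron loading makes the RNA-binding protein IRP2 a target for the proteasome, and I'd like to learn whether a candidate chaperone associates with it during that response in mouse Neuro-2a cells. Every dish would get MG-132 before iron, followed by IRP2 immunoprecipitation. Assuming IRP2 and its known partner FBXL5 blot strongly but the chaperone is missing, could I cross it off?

Crossing it off could discard a real partner. In sterol-treated SV-589 human fibroblasts, MG-132 lowers UBIAD1 recovery with HMG CoA reductase while improving recovery of reductase and its partner Insig-1. Should that carry over to IRP2, your controls would mislead you.

Give iron to equal cell numbers with and without MG-132, and harvest together, allowing binding before IRP2 vanishes. Blot inputs, IRP2 precipitates and IgG controls for IRP2 and chaperone. Compare raw chaperone signal above background, since extra IRP2 distorts ratios. If the drug reproducibly lowers it, work without MG-132.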